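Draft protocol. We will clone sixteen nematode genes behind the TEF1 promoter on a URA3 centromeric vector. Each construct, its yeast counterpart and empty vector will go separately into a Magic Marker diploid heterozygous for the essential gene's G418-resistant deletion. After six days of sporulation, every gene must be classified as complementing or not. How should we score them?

Comments. Classifying everything means defending negative results, and pooled selections can leave slight growth indistinguishable from background. Plating alone could therefore reject working nematode genes. It can miss roughly a third of rescue, including partial and native rescue, probably partly through masking. Findings differ among labs, so check yours as follows.

1. Plate with both controls, accepting clear, plasmid-dependent excesses.
2. Dissect every remaining construct and its controls on nonselective medium, allowing a week for growth.
3. Start with twenty tetrads, continuing to about fifteen plasmid-bearing wild-type spores.
4. Count recurring small or third survivors as rescue if they resist G418, grow without uracil and fail on 5-FOA.
5. Record "does not complement" only if none appears and both controls behave.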